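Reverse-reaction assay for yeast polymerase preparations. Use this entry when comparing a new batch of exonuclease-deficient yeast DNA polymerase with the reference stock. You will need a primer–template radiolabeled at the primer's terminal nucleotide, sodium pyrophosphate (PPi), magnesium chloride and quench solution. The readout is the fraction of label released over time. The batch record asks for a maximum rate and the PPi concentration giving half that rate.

1. Withhold magnesium from the enzyme–DNA–PPi mixture until time zero. Premixed Mg-PPi precipitates above about 5 mM, but needs around 30 seconds to do so.
2. Quench within 20 seconds, covering several half-lives. Slower preparations cannot outrun precipitation.
3. Fit a hyperbola to uncorrected rates, even as PPi approaches total magnesium. When nucleotide release is limiting, metal-occupancy scaling overstates any slowdown.
4. Watch a blank for cloudiness and repeat the highest concentration with more magnesium. These precautions matter because the procedure rests on one phage enzyme, and yeast polymerase may differ.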